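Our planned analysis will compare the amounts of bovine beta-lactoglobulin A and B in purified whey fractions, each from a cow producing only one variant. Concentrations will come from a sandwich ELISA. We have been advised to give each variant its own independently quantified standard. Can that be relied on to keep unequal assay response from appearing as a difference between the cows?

Yes, with intact standards prepared like the samples. A variant's constant response factor then affects standard and sample equally and cancels. Such factors reach severalfold between ancestral and Beta spike with one antibody pair, despite good binding by each antibody, though they are not established for this whey assay.

We will assign purified A and B their concentrations by A280, run both curves in duplicate, and include a second known preparation of each. If recovery misses our tolerance, we will prepare better-matched standards. If it passes, we will compare cows using each variant's own curve.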